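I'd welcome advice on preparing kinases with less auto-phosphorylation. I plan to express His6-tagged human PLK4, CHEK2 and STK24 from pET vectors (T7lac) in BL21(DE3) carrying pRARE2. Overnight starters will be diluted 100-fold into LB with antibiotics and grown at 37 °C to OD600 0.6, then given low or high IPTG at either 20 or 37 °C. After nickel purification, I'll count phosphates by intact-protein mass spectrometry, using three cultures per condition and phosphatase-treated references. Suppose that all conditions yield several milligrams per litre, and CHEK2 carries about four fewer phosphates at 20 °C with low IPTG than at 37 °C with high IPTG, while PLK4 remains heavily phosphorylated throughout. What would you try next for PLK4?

If this comparison misled despite consistent cultures and clean phosphatase references, the unseen step could be expression before induction. Kinase made then would have experienced 37 °C whatever its assigned condition. To keep PLK4 heavily phosphorylated throughout, however, it would have to form most of the purified protein. T7lac restricts leakage, the starter is diluted 100-fold, and most biomass accumulates after OD600 0.6. Against several milligrams per litre, pre-induction material is probably a small fraction. The CHEK2 shift also shows that the induction conditions influence the product, so tighter repression is unlikely to help much.

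The likelier explanation is that PLK4 phosphorylates itself in trans efficiently enough to become heavily modified even when made slowly, with abundant ATP and little opposing phosphatase activity.

The next step is therefore co-expression with lambda phosphatase at 20 °C. A spectinomycin-selected pCDF vector would be compatible with both pET and pRARE2. Intact mass should show a marked shift towards unmodified PLK4. Remaining phosphates can be treated with lambda phosphatase and manganese after purification, although protected sites may resist. The phosphatase should be removed before activity assays, and MgATP preincubation may be needed to restore activation-loop phosphorylation. If activity is unnecessary, a kinase-dead variant is simpler.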